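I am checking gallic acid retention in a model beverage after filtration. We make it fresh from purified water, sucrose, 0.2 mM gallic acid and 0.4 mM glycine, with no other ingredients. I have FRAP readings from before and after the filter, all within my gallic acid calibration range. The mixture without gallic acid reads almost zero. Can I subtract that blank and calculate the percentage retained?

Subtracting a blank and reading from the standard curve is the usual approach, and it fails when a small thiol accompanies the phenol. Cysteine or glutathione at twofold excess can double the FRAP signal or more despite responding weakly alone. Your amino acid, however, is glycine, which has no thiol group, and nothing else in the recipe supplies one.

Go ahead as planned. Subtract the blank, convert both readings to concentrations, and calculate retention as 100 × after/before. You need neither mercury masking nor a different assay.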